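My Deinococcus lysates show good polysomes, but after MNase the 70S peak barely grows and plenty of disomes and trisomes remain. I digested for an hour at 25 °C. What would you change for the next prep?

That looks like underdigestion, and I'd check the calcium first, then raise the MNase. An hour at 25 °C is normally enough. MNase needs calcium, so make sure the reaction contains about 5 mM calcium chloride, with no EGTA until you stop it. Keep magnesium around 10 mM and the buffer near pH 8, since ordinary polysome buffers can be less alkaline than the enzyme likes. High salt also inhibits it, so stay near 100 mM ammonium chloride.

If the buffer was right, the likeliest problem is too little enzyme for the RNA present. Bacterial protocols commonly use roughly 750 to 1,500 units per milligram of RNA, but unit definitions differ considerably between suppliers, so check yours against the protocol. Split one lysate into equal aliquots by A260 and try zero, one, three and ten times your present dose, with shaking and the same time and temperature. Stop with EGTA in excess of the calcium, about 6 to 10 mM, then chill and run gradients. Choose the lowest dose that moves most of the polysome signal into 70S without increasing the subunit peaks.

If even the highest dose does little, test the enzyme on purified RNA in your digestion buffer, with and without a little lysate, and run a gel. Failure in both points to the enzyme stock or buffer, so replace them. Failure only with lysate suggests inhibition. In that case, pellet the ribosomes through a sucrose cushion and digest in fresh buffer, which also removes carried-over medium.

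A small resistant disome peak is normal because closely packed ribosomes protect the RNA between them, and chasing it will cost you rRNA integrity. Before making libraries, check that the 70S fraction yields fragments of roughly 20 to 40 nt. Freeze the remaining lysate in aliquots so that you can use the winning dose on the same material.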